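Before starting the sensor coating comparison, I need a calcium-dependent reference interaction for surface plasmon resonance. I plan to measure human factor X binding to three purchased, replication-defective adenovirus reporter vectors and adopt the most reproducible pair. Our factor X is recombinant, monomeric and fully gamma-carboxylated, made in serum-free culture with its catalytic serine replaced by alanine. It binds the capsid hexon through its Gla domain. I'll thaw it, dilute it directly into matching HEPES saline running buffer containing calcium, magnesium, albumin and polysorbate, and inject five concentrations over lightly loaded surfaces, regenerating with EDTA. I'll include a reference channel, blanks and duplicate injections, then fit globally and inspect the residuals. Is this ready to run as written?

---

A simple surface plasmon resonance analysis assumes a stable, homogeneous analyte binding independent sites on a surface that survives regeneration. The question is whether factor X flowing over immobilized adenovirus meets those conditions well enough to provide a reproducible reference.

The analyte is the first possible weakness. Recombinant Gla proteins can bind poorly when undercarboxylated, but this preparation is fully modified. Aggregates could introduce avidity, but it is monomeric. Traces of activated enzyme could cause proteolysis in ordinary factor X, whereas the serine substitution removes that activity and lies far from the binding domain. Serum-free production also avoids bovine clotting factors. Nothing supplied by plasma is known to be needed for hexon binding beyond factor X and divalent ions.

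The buffer could fail if the Gla domain were unfolded or the dilute protein were lost to tubing. Calcium and magnesium support its fold, HEPES avoids calcium phosphate precipitation, and albumin and polysorbate limit adsorption. Direct dilution could leave a small refractive mismatch, but matching buffer and the reference channel address that.

EDTA regeneration follows directly from the calcium dependence, and the running buffer restores the ions before fresh protein arrives. Gradual damage to the particles is conceivable, but it would appear as disagreement between duplicate injections, which is already part of the selection criterion.

The capsid departs furthest from an ideal surface, because hexons remain closely packed however lightly the chip is loaded. Some rebinding is therefore possible, and fitted rates might be apparent values. That would matter more for a claim about intrinsic kinetics than for choosing a repeatable interaction, and serious misfit should appear in the residuals. Factor X binding is also known to vary among serotypes, but purchased reporter vectors are usually based on type 5, which binds strongly, and their replication defect leaves hexon intact. A poor binder would simply lose the comparison.

No objection remains that the design fails to prevent or reveal at the level this purpose requires. A usable reference pair is very likely, and the experiment is ready to run as written.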